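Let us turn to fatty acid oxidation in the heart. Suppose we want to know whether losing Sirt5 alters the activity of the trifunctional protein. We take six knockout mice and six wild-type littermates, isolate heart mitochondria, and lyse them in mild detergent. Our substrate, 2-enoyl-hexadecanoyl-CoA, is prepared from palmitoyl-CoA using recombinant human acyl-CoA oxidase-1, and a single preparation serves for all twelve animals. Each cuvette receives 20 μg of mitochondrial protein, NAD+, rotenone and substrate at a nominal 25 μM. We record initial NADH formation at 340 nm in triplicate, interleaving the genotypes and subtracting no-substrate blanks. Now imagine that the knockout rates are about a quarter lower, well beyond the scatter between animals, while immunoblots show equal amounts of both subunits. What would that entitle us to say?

Let's start with what is in the cuvette. Assuming 1 mL, we have 25 nmol of substrate, worth at most about 0.16 absorbance units of NADH. At a rough 50 to 200 nmol/min/mg, our 20 μg makes 1 to 4 nmol per minute, or 0.006 to 0.025 absorbance units. That is measurable, and rotenone stops complex I from consuming the NADH.

What if the oxidase reaction stopped short? At 70% conversion we would have about 18 μM substrate and 7 μM palmitoyl-CoA, which could slow the enzyme. But all twelve animals get the same mixture, so this shifts absolute rates without creating a genotype difference. Could the lysate convert the leftovers and favour one genotype? That route would need to supply a quarter of the signal, yet the acyl-CoA dehydrogenases turn over poorly with their electron acceptor so diluted, and preformed substrate is already plentiful.

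We should also ask whether the reaction stalls. Without added CoA, the thiolase step barely runs, so ketoacyl-CoA accumulates and the trace will bend. In the first 30 seconds, however, we use only about 2 to 8% of the nominal substrate. Any curvature would affect the faster wild-type samples more, slightly shrinking the gap.

We can therefore say that Sirt5 loss lowers long-chain hydratase plus dehydrogenase activity, attributable chiefly to the trifunctional protein's alpha subunit, by about a quarter under these conditions, without lowering its abundance. We have not measured thiolase activity, Vmax or flux in the intact heart, nor shown that lysine succinylation is the cause.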